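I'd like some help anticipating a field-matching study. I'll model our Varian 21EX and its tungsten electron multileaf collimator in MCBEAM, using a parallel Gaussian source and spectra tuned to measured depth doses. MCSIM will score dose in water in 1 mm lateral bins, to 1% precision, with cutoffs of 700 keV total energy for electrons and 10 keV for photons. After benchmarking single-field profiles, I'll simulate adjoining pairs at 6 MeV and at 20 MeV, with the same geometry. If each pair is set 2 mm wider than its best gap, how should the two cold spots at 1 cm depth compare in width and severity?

It helps to follow an electron that just clears a leaf tip. At 6 MeV it has already been deflected appreciably by the foils and air, drifts sideways on its way to the water, and scatters strongly in the first centimetre. At 20 MeV it travels much straighter and is still close to its original line at that depth. Opening the junction by 2 mm removes about the same strip of relative fluence at either energy, and scattering determines how widely that deficit is spread.

You might worry that the simulation gets the junction, and hence the best gap, wrong. However, electrons from one field are unaffected by the other, so the junction dose is simply the sum of two edges that you will have benchmarked. Errors could move the optimum slightly, but you are measuring from each energy's own optimum. Reversing the comparison would require the 6 MeV edge to come out sharper than the 20 MeV edge, which benchmarking would hardly miss. The parallel source is also harmless, because the modelled foils and air generate the angular spread.

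Nor should the cutoff or bins hide the difference. At 700 keV total energy, an electron has about 190 keV of kinetic energy and less than half a millimetre of range left in water. Both that distance and your 1 mm bins are small beside either cold spot.

You should see a wider, shallower cold spot at 6 MeV and a narrower, more severe one at 20 MeV, with similar integrated deficits. For Gaussian edges, the added fractional dip is about 2 mm divided by 2.5σ. Taking rough σ values of 8 mm and 3.5 mm gives dips near 10% and 23%, with half-depth widths near 19 mm and 8 mm, respectively. The exact values depend on your air gap, but 1% precision will readily resolve the difference.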